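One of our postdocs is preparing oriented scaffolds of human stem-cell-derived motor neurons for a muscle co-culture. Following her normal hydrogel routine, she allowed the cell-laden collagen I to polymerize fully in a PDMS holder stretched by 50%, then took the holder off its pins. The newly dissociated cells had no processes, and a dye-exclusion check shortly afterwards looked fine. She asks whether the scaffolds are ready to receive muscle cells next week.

Her check is too early to approve them. Unpinning after polymerization squeezes a solid network, which buckles and probably stresses the cells inside. Embryonic hippocampal neurons treated this way can look alive at two hours yet mostly die within three days, even without processes. That evidence is qualitative, and whether her motor neurons are hardier is unknown.

I recommend a fresh batch with the unpinning moved forward. She should add the cold, neutralized cell and collagen mixture to the stretched holder and unpin it when short fibrils are just emerging, after about five minutes at room temperature. A practice run with labelled collagen will reveal the earliest effective time. Polymerization then finishes over 30 minutes at 37 °C. This timing matters more than the amount of stretch.

Before committing muscle cells, she should compare day 3 live/dead staining and metabolism with never-stretched scaffolds. She should separately average cos(2θ) at several depths, where θ is the neurite angle from the perpendicular to the stretch. Values approaching one indicate good alignment.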